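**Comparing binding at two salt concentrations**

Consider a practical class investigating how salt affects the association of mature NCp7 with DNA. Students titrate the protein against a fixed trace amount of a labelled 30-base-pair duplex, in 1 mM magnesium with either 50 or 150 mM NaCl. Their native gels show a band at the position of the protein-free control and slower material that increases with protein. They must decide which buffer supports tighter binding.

The direction of a shift depends partly on whether the DNA can change size. Long single-stranded circles are floppy, and in dilute solution with magnesium, near-saturating NCp7 compacts them enough to run ahead of free DNA. Scoring retardation alone then misses complexes.

A 30-base-pair duplex, however, is a short, stiff rod with no coil to shrink. Added mass and neutralized charge slow it, so the standard analysis is appropriate.

Begin by locating free DNA in the control lane of an unsaturated image. In each lane, measure that band and all the slower material, subtracting background from both. Calculate the bound fraction as slower signal divided by total signal. Check that lane totals are similar and that little material is trapped in the wells. Plot the fraction against protein concentration for each buffer, and read off the concentration that shifts half the DNA. Repeat the titrations to estimate the uncertainty. Provided the probe concentration is well below both midpoints, the buffer with the lower midpoint supports tighter apparent binding.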